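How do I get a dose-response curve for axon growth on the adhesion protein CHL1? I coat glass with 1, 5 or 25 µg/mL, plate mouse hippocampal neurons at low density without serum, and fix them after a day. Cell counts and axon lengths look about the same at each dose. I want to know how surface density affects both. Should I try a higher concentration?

Passivate the glass with polyethylene glycol (PEG) first. Even cultures like yours can attach and extend axons on glass, apparently using shed proteins, which can bury CHL1's effect.

Use hexagonal gold nanodot arrays with PEG between the dots. Orient CHL1 on them through nickel-loaded thiol-nitrilotriacetic acid and a membrane-proximal His tag. Vary the spacing d from about 30 to 140 nm, giving 1.155 × 10⁶/d² molecules/µm² at one per dot.

Results elsewhere are mixed, so check bare glass for background growth, and verify that PEG alone stays cell-free.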